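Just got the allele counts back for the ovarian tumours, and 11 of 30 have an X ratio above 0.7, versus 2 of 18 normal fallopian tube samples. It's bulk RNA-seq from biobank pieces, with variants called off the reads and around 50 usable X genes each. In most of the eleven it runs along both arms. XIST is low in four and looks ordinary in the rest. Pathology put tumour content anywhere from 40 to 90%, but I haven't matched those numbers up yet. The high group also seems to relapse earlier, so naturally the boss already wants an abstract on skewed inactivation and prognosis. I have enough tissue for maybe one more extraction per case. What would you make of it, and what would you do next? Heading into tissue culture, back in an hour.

My best bet is that you're seeing tumour clonality and X copy number changes. A tumour inherits its founder cell's inactive X, so the ratio rises with purity, while normal tube is a mosaic. With balanced stroma and equal RNA output per cell, 40% tumour already gives 0.70 and 90% gives 0.95. Earlier relapse could therefore reflect purity or genomic instability, and I wouldn't claim a link with skewed inactivation yet.

When you're back, plot the ratio against tumour content. A rising trend supports clonality. Check the low nineteen too, because at those purities it's surprising that more aren't high. Calling variants from RNA loses nearly monoallelic sites and leaves escape and stromal genes, so the purest tumours can look balanced. Fewer heterozygous X sites at higher purity would point to that. Exclude pseudoautosomal and known escape genes, then run the same analysis on autosomal arms to gauge general imbalance, with the normal tubes as your baseline. Where autosomes are imbalanced too, even a consistent X ratio can't be read as the fraction of cells using one X. In tumours that usually reflects copy number changes, which need DNA to resolve.

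Loss of one X, with or without duplication of the other, is common in high-grade serous cancer. Imbalance along both arms fits either that or clonality, while the regional cases suggest segmental changes. The four with low XIST are your best candidates for losing the inactive X, although ordinary XIST can come from stroma and doesn't clear the others.

Before using the tissue, ask the biobank for matched blood, existing genotypes and FFPE blocks. Then make the last extraction a combined DNA and RNA prep, with an adjacent H&E section. Run SNP arrays on all 30 and use ASCAT for purity, copy number and loss of heterozygosity, then recount the RNA at confirmed heterozygous sites. Exomes are better if you also need BRCA status. Shallow genome sequencing alone would miss copy-neutral loss.

For relapse, use the continuous ratio in a Cox model with purity, and check histotype, stage and residual disease separately, since 30 cases won't support much adjustment. If the deadline comes first, offer the boss an abstract on X-linked allelic imbalance, with relapse as an exploratory finding.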